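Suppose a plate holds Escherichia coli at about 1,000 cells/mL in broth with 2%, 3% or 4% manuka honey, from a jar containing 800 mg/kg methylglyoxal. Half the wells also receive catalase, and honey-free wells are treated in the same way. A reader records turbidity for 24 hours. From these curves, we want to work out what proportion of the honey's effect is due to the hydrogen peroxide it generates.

At these doses, cultures usually start late and then reach normal density, so the information lies in timing. Define delay as the extra time, relative to broth with the same catalase treatment, needed to reach 10% of the untreated maximum blank-corrected OD. Only wells that cross can be used.

Assume that delays add. Honey's delay is then D = H + M + X, for peroxide, methylglyoxal (MGO) and everything else.

Catalase removes H, but it can also remove a portion, R, of M. The delay remaining is M − R + X, making the observed difference P = H + R. Reading P as peroxide thus overstates H by R.

One equation cannot give two unknowns. We need wells with MGO but no honey-made peroxide, so we dilute artificial honey containing 800 mg/kg MGO identically. Its delay without catalase minus its delay with catalase estimates R, giving H = P − R.

Since MGO may behave differently in real honey, we report a share between roughly (P − R)/D and P/D. The model is unvalidated, and directly measuring peroxide production provides a check.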